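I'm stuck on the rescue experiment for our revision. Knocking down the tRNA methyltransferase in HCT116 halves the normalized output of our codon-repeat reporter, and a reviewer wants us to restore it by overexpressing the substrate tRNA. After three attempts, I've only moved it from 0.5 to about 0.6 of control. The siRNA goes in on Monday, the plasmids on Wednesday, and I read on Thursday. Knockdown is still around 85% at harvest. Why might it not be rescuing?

My best bet is that the extra tRNA is also undermethylated. With the enzyme 85% depleted, you may just be making more of a tRNA that decodes poorly or is rapidly degraded.

Run a northern on control and knockdown cells, each with and without the tRNA plasmid, to separate three possibilities:

1. The tRNA accumulates but needs the methyl group to work. Levels above control without rescue point here, and more plasmid is unlikely to help.
2. The tRNA is unstable without methylation. It would rise in control cells but barely in knockdown cells. Try a higher dose or a multicopy cassette.
3. The construct makes too little in 24 hours. Levels would barely rise in either background. Deliver it on Tuesday, read on Thursday and Friday, and check that it has native flanks and a terminator.

In the same experiment, include siRNA-resistant wild-type and catalytically dead enzyme, plus a synonymous codon reporter. Failure of the wild type to rescue would suggest an off-target effect, so test a second siRNA. Check your raw normalizer values too, even if it nearly lacks the matching codon, since a tRNA-driven increase there would hide rescue. If it rises with the tRNA, normalize to total protein instead.

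If only active enzyme rescues despite confirmed tRNA overexpression, give the reviewer that result. It supports a requirement for the modification itself, and I wouldn't claim 0.6 as partial rescue unless the replicates support it.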